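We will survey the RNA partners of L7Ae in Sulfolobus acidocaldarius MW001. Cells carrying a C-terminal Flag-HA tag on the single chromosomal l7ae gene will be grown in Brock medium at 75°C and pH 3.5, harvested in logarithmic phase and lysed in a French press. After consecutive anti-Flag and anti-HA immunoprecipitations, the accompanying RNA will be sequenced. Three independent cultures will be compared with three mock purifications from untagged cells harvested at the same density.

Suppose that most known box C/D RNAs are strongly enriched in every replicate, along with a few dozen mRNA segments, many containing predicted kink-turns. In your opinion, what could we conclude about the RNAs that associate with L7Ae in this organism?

Let's walk an L7Ae complex through the purification. The tag could disturb binding, but it sits on the only copy, expressed from the chromosome, and we recover most known box C/D RNAs. That argues strongly against serious damage. Beads, antibodies and tubes can retain RNA themselves, but the untagged mocks meet the same surfaces, and two consecutive purifications make that background an unlikely source of reproducible enrichment.

Next come cooling and lysis buffer. We take RNA from 75°C into a much cooler extract, where lower temperature and any magnesium favour kink-turn folding. Without crosslinking, free L7Ae could pick up sites it seldom occupied in the cell. To explain the whole mRNA set, though, this would have to create most of those interactions. We haven't overproduced the protein, lysis dilutes it, and much of it is held tightly in ribosomes and small ribonucleoproteins, which exchange slowly when cool. Some weak hits might arise this way, but wholesale invention is unlikely.

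Finally, the French press shears long RNAs and releases nucleases, while clarification can remove large complexes. We therefore favour soluble, protected fragments, along with anything attached to them. That helps explain why we see mRNA segments, and it means that absence from our list is weak evidence against binding. It gives little reason to doubt segments enriched over an identically treated mock.

We can conclude that L7Ae associates with most box C/D RNAs and a reproducible set of mRNA regions recovered from log-phase cells. The predicted kink-turns make direct recognition the likeliest explanation for many of those regions, especially if the motif is rarer in comparable unenriched RNA. We haven't yet shown direct contact at each site or any regulatory effect. For those claims, we would test selected RNAs against mutants with disrupted G·A pairs, using binding assays at high temperature and reporters in Sulfolobus.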